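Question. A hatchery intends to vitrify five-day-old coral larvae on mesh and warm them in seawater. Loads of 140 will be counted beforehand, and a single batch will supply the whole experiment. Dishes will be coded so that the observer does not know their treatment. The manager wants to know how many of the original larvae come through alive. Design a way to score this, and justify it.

Model answer. Observer bias is the familiar concern, and the coded dishes already guard against it. The harder matter is that individuals are not followed through a step that could fracture them. Where a part can live and resemble the whole, a final census cannot say how many originals it represents. Three swimmers here could be three larvae or the remains of one, so a plain count may promise the manager too much.

Coral larvae seem able to break during vitrification and warming into pieces that look and swim normally, differing in size. The design therefore needs both a strict count and a volume comparison.

Set aside untreated and cryoprotectant-only larvae from the batch. Film at 24 hours after warming, and count as S only normally shaped bodies that swim forward, since beating cilia alone are insufficient. Photograph about 100 per group with a stage micrometer, fit ellipses, and calculate V = (4/3)πb²c from the half major axis b and half minor axis c. Report 100 × S/140 and the treated-to-untreated median volume ratio. If thawed swimmers are much smaller than both controls, fragmentation is likely, and S is only a ceiling on the number of original larvae surviving.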